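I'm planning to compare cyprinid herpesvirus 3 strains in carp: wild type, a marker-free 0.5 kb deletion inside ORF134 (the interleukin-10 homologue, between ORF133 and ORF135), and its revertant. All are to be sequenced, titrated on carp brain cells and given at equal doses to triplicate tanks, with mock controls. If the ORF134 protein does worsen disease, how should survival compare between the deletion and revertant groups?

Let's start with what differs between the viruses. We remove 0.5 kb from a genome of about 295 kb, less than 0.2%, so packaging and copying time should hardly change. The protein is a secreted immune modulator, so its loss is unlikely to distort titration on brain cells. Equal titres should mean comparable infectious doses.

Could we also disturb ORF133 or ORF135? The revertant would not expose that, because it repairs any effect on the neighbours along with ORF134 itself. But we would have to remove a promoter or termination element, and change expression enough to affect disease. Those elements usually lie close to their own genes, whereas our deletion is inside ORF134 and leaves no marker promoter behind. That makes a substantial effect unlikely, and RT-qPCR of both neighbours would be a simple confirmation.

Next we set the dose against the time the protein has to act. A replication round takes roughly a day, while deaths at permissive temperatures typically unfold over one to three weeks. That leaves many rounds in which dampened inflammation could favour the virus. A severe challenge could push both groups towards complete mortality and compress the final difference, but we would still expect a difference in timing. Spread within a tank adds exposure, although each tank only amplifies its own strain.

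So, if the ORF134 protein worsens disease, we should see better survival in the deletion group, with later deaths, fewer deaths or both. The revertant should track wild type, and the mocks should stay healthy. We compare the whole survival curves, since the size of the gap depends on how much the protein contributes. That pattern, with the sequences confirmed, would reasonably support a role for ORF134 in virulence.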